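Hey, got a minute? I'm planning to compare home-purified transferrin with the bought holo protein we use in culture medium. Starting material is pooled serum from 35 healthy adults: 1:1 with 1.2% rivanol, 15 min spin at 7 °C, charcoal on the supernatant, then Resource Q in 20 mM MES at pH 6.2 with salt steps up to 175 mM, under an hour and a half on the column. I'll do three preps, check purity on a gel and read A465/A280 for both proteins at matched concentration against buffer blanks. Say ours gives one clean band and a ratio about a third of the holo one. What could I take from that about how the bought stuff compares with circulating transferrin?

Transferrin's 465 nm band comes from ferric iron bound at its two sites, while A280 mostly reports protein, so the ratio tracks iron saturation. Fully loaded protein reads roughly 0.046, which would put yours near 0.015, or about 30% saturated.

For that to reflect serum, the iron has to stay put during the prep, so could you have stripped it? Rivanol precipitates albumin and other proteins while leaving transferrin folded in solution, and charcoal takes up the dye but has little access to buried iron. Your pH of 6.2 is approaching the range where the N-lobe loosens, but substantial release in under 90 minutes would need more acid or a chelator such as citrate. MES barely binds iron, and your salt is modest. Any loss should be far too small to explain a threefold gap, and your figure fits the normal 20–45% saturation of healthy adults.

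So you could conclude that the bought protein carries roughly three times as much iron per molecule as your donors' circulating transferrin, and brings correspondingly more to the medium at the same concentration.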